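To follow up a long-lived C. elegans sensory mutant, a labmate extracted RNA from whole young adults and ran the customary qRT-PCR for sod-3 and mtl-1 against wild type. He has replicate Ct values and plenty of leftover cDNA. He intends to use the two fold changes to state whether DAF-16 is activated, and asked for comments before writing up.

Those genes cannot rule activation out. In young daf-10 adults they stay flat despite daf-16-dependent longevity, and the signature is mainly a drop in repressed targets. He should add dod-24, dod-17 and T24B8.5, averaging their −ΔΔCt values apart from the induced genes.

Although these targets have other regulators, he should keep them and test their specificity. With bacteria held constant, any drop must shrink in a daf-16 null background, giving a significant two-way ANOVA interaction on ΔCt. Markers transfer only partly between sensory mutants, so a flat panel calls for genome-wide profiling.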